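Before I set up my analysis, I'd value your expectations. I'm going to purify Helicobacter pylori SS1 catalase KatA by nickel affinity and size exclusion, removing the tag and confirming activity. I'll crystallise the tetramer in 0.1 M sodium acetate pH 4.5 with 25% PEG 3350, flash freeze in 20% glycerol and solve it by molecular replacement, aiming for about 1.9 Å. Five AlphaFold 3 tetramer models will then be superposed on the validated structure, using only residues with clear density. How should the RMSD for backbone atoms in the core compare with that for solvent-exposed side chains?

Core backbone atoms are constrained by hydrogen bonding and tight packing, and catalases have a conserved, well-represented fold that AlphaFold 3 should predict accurately. Exposed side chains can adopt several rotamers of similar energy, so a prediction and a crystal will often select different ones.

One concern is that pH 4.5, PEG and lattice contacts might distort the benchmark. To erase the expected difference, they would need to displace the core by roughly an ångström or more. That is unlikely in a catalase tetramer, whose subunits are interlocked by threaded arms and extensive interfaces. Acidity and packing are more likely to alter surface carboxylates, loops and termini, which would tend to widen the gap.

Restricting the comparison to clear density works the other way, because it removes the most mobile side chains. This will narrow the gap but should not close it, since many well-ordered surface residues still adopt rotamers that the prediction misses.

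The core backbone RMSD should therefore be clearly lower in all five models, at roughly 0.3 to 0.6 Å, against roughly 1 to 2 Å for exposed side chains. Both are best calculated from one core backbone superposition, with equivalent chains matched, symmetric side-chain atom names resolved and solvent exposure defined on the whole tetramer.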